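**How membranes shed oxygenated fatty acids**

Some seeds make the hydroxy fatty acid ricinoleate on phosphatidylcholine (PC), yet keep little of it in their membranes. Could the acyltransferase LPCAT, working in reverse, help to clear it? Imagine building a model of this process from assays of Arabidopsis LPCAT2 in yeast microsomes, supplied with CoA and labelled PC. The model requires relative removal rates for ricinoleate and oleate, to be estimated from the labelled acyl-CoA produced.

A clearance model needs everything that leaves PC, and acyl-CoA is only part of it. In this assay oleate accumulates mainly as acyl-CoA, whereas almost all liberated ricinoleate is found as free acid, even when unlabelled oleoyl-CoA is present as a trap. A model fed with acyl-CoA values would predict that LPCAT leaves ricinoleate in the membrane. In fact the hydroxy group comes off roughly three to six times faster than oleate, depending on the LPCAT.

The correct input for each acyl group is:

release = (acyl-CoA + free acid) with LPCAT − (acyl-CoA + free acid) with empty vector

Obtain the free acids by thin-layer chromatography of the chloroform phase. For acyl-CoA, wash the aqueous phase and protein with chloroform, saponify, acidify, and then extract, separate and count the fatty acids.

Other oxygenated fatty acids need not divide in the same way. Before adding one, assay its labelled PC in equimolar mixture with labelled oleoyl-PC, and compare the control-corrected ratio to oleate with and without the free acid. For ricinoleate, enter the two-phase total directly.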